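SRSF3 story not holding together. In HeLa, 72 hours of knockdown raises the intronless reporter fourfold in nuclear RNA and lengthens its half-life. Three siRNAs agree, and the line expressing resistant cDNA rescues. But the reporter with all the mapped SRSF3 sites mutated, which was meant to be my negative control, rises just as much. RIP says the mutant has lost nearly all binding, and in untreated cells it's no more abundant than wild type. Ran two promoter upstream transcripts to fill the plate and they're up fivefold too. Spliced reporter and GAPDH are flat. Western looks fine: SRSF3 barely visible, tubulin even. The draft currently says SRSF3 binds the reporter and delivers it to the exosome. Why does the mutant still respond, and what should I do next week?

The mutant probably responds because SRSF3 knockdown in HeLa also depletes the nuclear exosome adaptor NEXT (RBM7, ZCCHC8 and MTR4). PROMPTs are NEXT substrates, and losing binding alone doesn't raise the reporter. The rescue only shows that the effect is on target, so I'll drop direct delivery from the draft.

- I'll first blot existing lysates for RBM7, ZCCHC8 and MTR4, plus ZFC3H1, RRP40 and DIS3. How far NEXT falls is uncertain, so I'll quantify against diluted control lysate.
- I'll sample both reporters, PROMPTs and NEXT proteins at 24, 48 and 72 hours, with RRP40 knockdown as a positive control. RNAs rising together as NEXT falls supports an indirect effect, while wild type rising first leaves room for a direct one.
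- If a factor drops, I'll check its mRNA level and splicing, which may look normal, and try restoring it from cDNA. I'll then reblot all three subunits, since MTR4 alone may not restore its partners or decay. If nothing drops, I'll use RNA-seq to look for mis-splicing or accumulating RNAs that could saturate the exosome.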